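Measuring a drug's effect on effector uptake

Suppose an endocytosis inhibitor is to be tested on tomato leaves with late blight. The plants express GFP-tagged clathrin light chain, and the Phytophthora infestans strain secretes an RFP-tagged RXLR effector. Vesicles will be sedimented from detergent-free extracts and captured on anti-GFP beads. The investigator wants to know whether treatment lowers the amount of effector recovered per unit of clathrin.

A conventional preparation discards the medium-speed pellet and captures from the 100,000 × g pellet, which risks testing the drug on a minor share of the cargo. In Nicotiana benthamiana, such effectors co-purify predominantly from the 30,000 × g pellet, a sensible outcome if their carriers are relatively large. The later pellet gives a weak signal after capture, despite containing both bait and effector beforehand. A weak control signal leaves little room to measure inhibition.

Whether tomato shares this pattern should be settled first, using vehicle-treated infected leaves. Filter the extract and clear it at 1,000 × g for 10 min and 16,000 × g for 40 min. Collect pellets after 1 h at 30,000 × g and another hour at 100,000 × g. Capture each, then blot tissue-matched eluates side by side for effector, clathrin and an ER marker.

Compare effector-to-clathrin ratios between replicated inhibitor and vehicle treatments in whichever fraction yields more effector free of ER, using both if the yields are close.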